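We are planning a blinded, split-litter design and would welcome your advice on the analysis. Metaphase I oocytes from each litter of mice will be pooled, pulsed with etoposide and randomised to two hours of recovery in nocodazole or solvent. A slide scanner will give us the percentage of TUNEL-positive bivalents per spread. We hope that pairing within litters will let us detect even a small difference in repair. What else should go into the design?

TUNEL reports only the DNA ends that its enzyme manages to label, so a negative bivalent can still be damaged. In these oocytes, recovery from etoposide in nocodazole drives the signal lower than recovery without it, while substantial damage remains. Counting positive bivalents inherits that bias, and neither pairing nor blinding removes it. Drug-only and immediate post-etoposide controls will look fine, because the drop comes later.

Keep your pairing, but make the comet assay your primary outcome.

1. Divide each litter's pool into undamaged, freshly damaged and recovered groups, each with nocodazole or solvent.

2. Take oocytes from all six groups for alkaline comets, and score tail DNA blind. Add neutral comets if your claim concerns double-strand breaks.

3. For each litter and drug condition, calculate the fraction remaining as (recovered − undamaged)/(freshly damaged − undamaged).

4. Use the scanner data to confirm that etoposide caused damage.

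Run your paired comparison on the comet fractions, and conclude that nocodazole improves repair only if it leaves less damage by that measure.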